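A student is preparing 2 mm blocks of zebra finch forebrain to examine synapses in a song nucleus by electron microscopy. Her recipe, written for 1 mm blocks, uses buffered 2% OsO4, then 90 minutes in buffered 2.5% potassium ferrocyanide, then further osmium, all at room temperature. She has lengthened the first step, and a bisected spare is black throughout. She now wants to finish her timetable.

**1. Can she keep the 90 minutes, or simply quadruple it?**

Neither is dependable. Ninety minutes can leave gradients at 2 mm, and quadrupling borrows a square law that describes osmium penetration. Ferrocyanide can also remove osmium, starting at the surface, and very long exposure at room temperature can disintegrate tissue.

**2. Would an overnight bath be too long?**

Not necessarily. Some labs report damage beyond about 12 hours, yet 17–22 hours followed by more osmium can stain 2 mm brain blocks evenly. The disagreement is unexplained, and the washout evidence comes from mice, so she should check finch tissue herself.

**3. How should she choose?**

If a validated protocol fits her blocks, she should follow all of it, including the later osmium. Otherwise, she can give spares 1.5, 6, 12, 18 or 24 hours, process them identically afterwards, and compare edge and core by electron microscopy. A pale rim, pallor around vessels or crumbling suggests overexposure, while faint core membranes suggest too little time. She should take the shortest bath that serves both regions.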